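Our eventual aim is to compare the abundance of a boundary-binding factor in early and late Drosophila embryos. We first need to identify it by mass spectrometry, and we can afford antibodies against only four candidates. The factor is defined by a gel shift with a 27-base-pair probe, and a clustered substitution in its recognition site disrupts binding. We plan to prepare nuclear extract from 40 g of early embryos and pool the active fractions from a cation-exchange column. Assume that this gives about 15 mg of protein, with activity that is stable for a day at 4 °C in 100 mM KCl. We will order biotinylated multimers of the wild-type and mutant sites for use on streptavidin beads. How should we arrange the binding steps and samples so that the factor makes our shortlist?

The obvious arrangement is to compare wild-type and mutant beads and take the four most enriched proteins. That works if few proteins besides the factor distinguish the two DNAs, which is doubtful after only one column.

General DNA binders and streptavidin contaminants should appear on both resins and largely cancel. Loss of activity is also manageable, since a day at 4 °C allows several binding steps.

The harder problem is that the factor was defined with a single 27-base-pair probe. Multimers add junctions and favour weak binders through repetition, and the substitution may destroy overlapping sites for other proteins. Such proteins could reproducibly prefer wild-type beads and outrank a scarce factor. Neither replication nor preclearing on mutant beads would remove them. Competition with the original probe is more discriminating, because it tests binding to the single site while keeping the beads identical.

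Harsh washing is a poor substitute, since the activity could require several subunits that might separate.

The best plan is therefore to adjust the pool to 100 mM KCl, add nonspecific competitor DNA and preclear on mutant beads. Divide the unbound material into three pairs. Add excess free wild-type 27-mer to one member of each pair and equal mutant 27-mer to the other, then capture all six on wild-type beads. Wash gently, elute with salt the same day and analyse by quantitative mass spectrometry. Rank proteins by consistent depletion with wild-type competitor, treating those that behave alike as possible partners.

Two precautions matter. First, titrate beads and competitors on a small aliquot, using gel shifts of desalted eluates to confirm that only wild-type competitor prevents recovery. Second, express the leading candidates in vitro and test them by gel shift, singly and together, before buying antibodies.

The factor will probably make the shortlist, although low abundance could still defeat detection.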